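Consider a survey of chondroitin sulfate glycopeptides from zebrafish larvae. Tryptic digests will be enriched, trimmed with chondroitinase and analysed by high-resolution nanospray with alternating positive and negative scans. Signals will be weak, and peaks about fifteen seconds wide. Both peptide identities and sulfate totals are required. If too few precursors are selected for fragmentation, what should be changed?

This design spends scarce measuring time insuring against the loss of a labile group. Such insurance may be unnecessary when the loss occurs mainly after the relevant measurement, probably because only the later step is energetic enough.

The negative scans are the insurance here. While they run, weak peaks pass unsequenced, and the larvae seem to have fewer attachment sites than they do.

The next attempt should be positive only. Such glycopeptides lose sulfate extensively in HCD, but apparently little during gentle spraying. Use about 1.8 kV and a three-second cycle, identifying peptides by HCD at 30% and 40% and counting sulfates from intact MS1 masses. Since retention needs confirming in a new preparation, spike in trimmed bikunin glycopeptides. They should show roughly one sulfate per GalNAc near the linker. A large shortfall calls for a softer source, with existing counts reported as minimums.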